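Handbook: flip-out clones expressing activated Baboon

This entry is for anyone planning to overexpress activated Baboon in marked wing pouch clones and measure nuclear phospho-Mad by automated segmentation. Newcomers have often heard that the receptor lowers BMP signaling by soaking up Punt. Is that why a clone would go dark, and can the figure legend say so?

Activated Baboon does suppress pouch phospho-Mad. A shortage of Punt is the more plausible reason, but suppression through hyperactive dSmad2 would also give dark clones.

1. Measure clones at the gradient peak against adjacent nuclei, alongside marker-only and Thickveins RNAi clones. Segment on DNA, so that nuclei losing phospho-Mad remain in the data.
2. Knock down dSmad2 with and without Baboon. This preferred substrate limits Mad phosphorylation, so darkness alone says little about Baboon's capability. Expect the combination to stain strongly.
3. Add Thickveins RNAi to that combination. Persistent staining shows that the uncovered signal is independent of that receptor, without explaining the original loss.
4. Co-express Punt with Baboon, and include Punt-only clones, to probe the proposed shortage. The pair gives widespread phospho-Mad, which might mean either recovered BMP signaling or greater output from Baboon.
5. Repeat the pair with Thickveins RNAi, because recovered BMP signaling should require Thickveins.

Name Punt titration in the legend only if the restored signal requires Thickveins. Otherwise, write that activated Baboon suppresses phospho-Mad.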